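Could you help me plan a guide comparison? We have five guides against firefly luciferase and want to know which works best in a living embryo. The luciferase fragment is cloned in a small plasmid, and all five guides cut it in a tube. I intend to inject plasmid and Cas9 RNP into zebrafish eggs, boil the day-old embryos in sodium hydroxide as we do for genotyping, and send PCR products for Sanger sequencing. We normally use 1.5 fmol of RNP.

The most important change is to extract DNA from purified nuclei. Boiling whole embryos also releases cytoplasmic plasmid, which appears to remain largely unedited and can bury real indels under intact sequence. Your tube digests won't settle the ranking either, because they predict embryo editing poorly.

**Inject.** Deliver 10 pg of plasmid into the cytoplasm at the one-cell stage. Follow with a separate yolk injection of about 3 fmol of RNP, twice your genomic dose. Premixing would allow cutting in the needle.

**Collect.** Prepare ice-cold buffer containing 20 mM HEPES (pH 7.6), 125 mM NaCl, 5 mM MgCl₂ and 100 mM glycine. At 24 hours, dechorionate 20 embryos per guide and give them three 1 mL washes.

**Separate the nuclei.** Keep samples on ice and the centrifuge at 4°C. Grind the embryos in 20 µL of buffer with a micropestle, spin for 8 minutes at 10,000 × g, and set the supernatant aside. Take up the pellet in 200 µL of buffer, layer 200 µL of 1 M sucrose in PBS beneath it, and spin for 8 minutes at 5,000 × g. Put the resulting pellet through a second cushion the same way.

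**Digest.** Make the pellet up to 400 µL with 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K. Give it 2–3 hours at 55°C with occasional mixing, then 10 minutes at 95°C.

**Read.** Put 3 µL into a 30 µL PCR with backbone-specific primers spanning about 600 bp. Use TIDE, as ICE may overlook rare indels. Scores are relative activities at equal doses. Reduce the dose if every guide saturates.

**Verify.** This method has had little validation, and only in day-old zebrafish. Run a cloned endogenous target with a reliable guide alongside. Its plasmid should be edited somewhat less than the genome in the same nuclei. Editing confined to the genome suggests carryover or insufficient RNP. Comparing pellet with supernatant shows whether you enriched edited copies.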